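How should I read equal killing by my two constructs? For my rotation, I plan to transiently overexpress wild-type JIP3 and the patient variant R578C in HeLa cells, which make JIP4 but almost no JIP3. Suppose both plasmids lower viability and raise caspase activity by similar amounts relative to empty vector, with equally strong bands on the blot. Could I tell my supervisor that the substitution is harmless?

No. A toxic wild-type control cannot show that a variant is benign. In HeLa cells, wild-type JIP3 toxicity depends on its paralog JIP4. Knocking down JIP4 reduces or removes that toxicity, while R578C keeps killing.

Run vector, wild type and R578C under both control and JIP4 siRNA, comparing each with vector given the same siRNA. Blot to confirm knockdown and matched JIP3 expression throughout. If only wild type is relieved, and a second siRNA agrees, keep the knockdown in your assay and report support for a toxic gain of function.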